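At first glance, I'd have said that someone with a high score for ignoring a frequent distractor location is a good learner. But in visual search, people who are more distracted to begin with have more to suppress. Pick the top scorers and I have partly picked the distractible. The broader point is that selecting on a score also selects on everything that leaks into it.

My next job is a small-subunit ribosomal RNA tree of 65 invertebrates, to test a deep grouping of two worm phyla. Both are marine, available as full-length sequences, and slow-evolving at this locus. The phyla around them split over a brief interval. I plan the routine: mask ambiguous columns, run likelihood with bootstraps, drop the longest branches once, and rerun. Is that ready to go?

My candidates share a trait that could leak into the score, and if it does, they will stand out whether or not my hypothesis holds. Support stands where the learning score stood, and slowness where distractibility did. Faster phyla may gather elsewhere, leaving my worms together on ancestral bases. One pruning could leave enough rate contrast to preserve a false clade. This is suspected mainly from protein data, so for RNA I need to check.

I have no per-taxon score to adjust statistically, as a psychologist would, so the plan needs a divergence ranking made apart from the tree. I'll count unique changes at nearly fixed positions and log where parsimony places 100 random sequences of matching length and average base composition, each added alone. I'll remove the strongest attractors over about four rounds, borrowing 5% as a tentative cutoff. If both phyla stay at the bottom, I'll describe the clade as indistinguishable from artifact and look to other genes.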